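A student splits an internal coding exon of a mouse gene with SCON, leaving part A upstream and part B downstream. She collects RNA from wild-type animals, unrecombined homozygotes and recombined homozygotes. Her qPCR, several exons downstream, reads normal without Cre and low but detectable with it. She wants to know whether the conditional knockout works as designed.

**1. What has her assay left unanswered?**

It cannot tell whether the transcripts contain B. The cassette's strong donor survives Cre and can splice directly to the next native exon, removing B along with the cassette's stop codons. Where this happens, it can affect a fraction of messages before recombination and virtually all afterwards. A distant assay still counts them.

**2. Which measurements would settle the matter?**

The key one is qPCR across the junction between B and the next exon. She should report it beside the distant assay for each genotype as 100 × 2^(−ΔΔCt), where ΔΔCt is the sample's target-minus-reference Ct difference less that of wild type. A lower percentage at the B junction supports skipping.

She should then run RT-PCR from the preceding exon to several downstream exons, because a primer inside B cannot detect skipping. Relative to wild type, skipping subtracts B's length, while retention adds 189 bases before Cre or 55 after. Minor bands need sequencing too, and those shared with wild type suggest native isoforms.

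To find rare retention, she should use a cassette primer, a synthetic positive template and controls lacking reverse transcriptase. A product linking the cassette only to B may be excised RNA, and true retention does not exclude skipping.

**3. Could she still use an allele that skips?**

She could, provided B's length is not a multiple of three and joining A to the next exon produces an early stop. Sites should be chosen this way, because in-frame skipping may leave a working protein. With B absent and the frame shifted, leftover distant signal is compatible with a null, ideally confirmed at the protein level. Skipping before Cre calls for both wild-type and Cre-negative controls.

Findings differ among alleles, the frequency is unknown, and splice prediction scores can miss the event, so she must check each allele experimentally.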